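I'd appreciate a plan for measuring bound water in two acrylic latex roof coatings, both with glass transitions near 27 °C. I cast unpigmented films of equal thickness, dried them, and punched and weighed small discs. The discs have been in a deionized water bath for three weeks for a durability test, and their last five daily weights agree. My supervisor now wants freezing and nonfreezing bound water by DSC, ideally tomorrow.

Most people would blot a disc, seal it and scan it straight away, and that is right here. Bound water comes out too low when a dry film first meets water in the pan and has little time to absorb it. Your discs have had three weeks in the bath and their weights are steady, so they need no further conditioning.

Move each one quickly into a tared hermetic pan, seal it and weigh it. Subtract the original dry weight to find its total water. Program a heat, cool and heat sequence from −60 to 60 °C at 5 °C/min, and evaluate the subsequent cooling run.

Dividing peak heat by crystallization enthalpy gives free water from the exotherm near −20 °C and freezing bound water from the signal around −40 to −50 °C. Specify your enthalpy, as 334 J/g overestimates total bound water. Whatever water is not free is bound, and whatever appears in neither peak is nonfreezing. Normalize to dry weight, check rough agreement with your uptake records, and report the three-week immersion.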